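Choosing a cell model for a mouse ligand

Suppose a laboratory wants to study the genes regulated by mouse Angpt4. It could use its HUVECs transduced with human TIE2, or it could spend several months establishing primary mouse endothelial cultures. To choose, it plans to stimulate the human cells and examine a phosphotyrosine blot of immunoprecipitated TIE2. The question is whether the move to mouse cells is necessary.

Measure TIE2 phosphorylation at cell-cell junctions before giving up the human cells. After one hour in this system, mouse Angpt4 produces a relatively weak blot, yet spots of phosphorylated receptor appear at junctions amid unphosphorylated TIE2. The blot alone could therefore suggest a species barrier for a ligand that does activate the human receptor.

1. Grow the transduced HUVECs to confluence. Treat them for one hour with 500 ng/ml Angpt4, and include ANGPT1-treated and unstimulated cultures.
2. Fix the cells and immunostain for phospho-Tyr992 TIE2 and total TIE2.
3. Collect confocal images at constant settings. Outline a few hundred junctions per condition, drawn from randomly selected cells across repeat experiments.
4. Within each outline, divide phospho-TIE2 intensity by total TIE2 intensity. A rise over unstimulated cells is the central evidence of activation.
5. Blot parallel cultures using the same phospho-Tyr992 antibody. Antibody differences might account for the disagreement, in which case a matched blot could suffice.

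For functional confirmation, embed HUVEC spheroids in fibrin and supply 500 ng/ml ligand for 24 hours. Leave out aprotinin, because it suppresses the response. This assay takes about two days and requires no TIE2 overexpression. Mouse Angpt4 enlarges the lumens, although somewhat less than human ANGPT4 does. ANGPT1 must enlarge them relative to unstimulated spheroids for the run to count, and an effect can be assigned to TIE2 only if knockdown suppresses it.

The mismatch between blot and image cannot be assumed at other doses or times, or with endogenous TIE2, so check activation under the conditions intended for the gene study.

If neither phosphorylation assay responds while ANGPT1 works, run the spheroids before declaring the ligand inactive in HUVECs, and try mouse cells before declaring it species-restricted. If the junctional ratio rises, conclude that the ligand activates human TIE2 and begin with the existing cells.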